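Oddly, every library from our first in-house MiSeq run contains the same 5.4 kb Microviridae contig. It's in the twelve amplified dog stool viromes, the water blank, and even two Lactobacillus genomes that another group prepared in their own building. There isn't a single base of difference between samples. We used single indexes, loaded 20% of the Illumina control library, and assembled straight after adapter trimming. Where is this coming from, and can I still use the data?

This is almost certainly PhiX174, the Illumina control, which is a 5,386 base microvirus. An identical sequence in libraries prepared in separate buildings points to the one thing they shared, the run.

The control has no index, so its clusters can pick up an index signal from a neighbour and be assigned to that sample. Single indexing and a 20% spike make this much more noticeable.

Your data should be usable after a cleanup:

- Confirm by aligning the contig to PhiX174 (NC_001422). Expect near identity, possibly with a different start position.
- Remove PhiX read pairs with BBDuk, using its bundled reference with k=31 and hdist=1, then reassemble and recalculate abundances.
- Keep the other Microviridae, since they are common, real members of gut viromes.
- Tell the other group, so that PhiX isn't deposited with their genomes.

The same process can move reads between samples, so look for their Lactobacillus strains in your blank and viromes as a rough measure of leakage. Be wary of trace detections of anything abundant in another library. If leakage is appreciable, demultiplex again with zero index mismatches and filter on index read quality.

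Next time, use unique dual indexes and about 1 to 5% PhiX, which is plenty for diverse shotgun libraries, and make PhiX removal routine.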